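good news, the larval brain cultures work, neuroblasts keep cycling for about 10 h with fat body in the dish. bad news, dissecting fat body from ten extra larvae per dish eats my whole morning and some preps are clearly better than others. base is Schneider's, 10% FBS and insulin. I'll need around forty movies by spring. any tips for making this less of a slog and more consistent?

I'd switch to one pooled batch of fat-body-conditioned medium, which concentrates the dissecting into a session or two and averages out the good and bad preps. Pilot it first, since it may not fully replace living tissue.

- Use uncrowded, feeding third instars of one age, because fat body changes as larvae start wandering. Rinse them well and avoid rupturing the gut.
- Incubate the fat body overnight at 25 °C in shallow complete medium with antibiotics, at about twice your current tissue-to-volume ratio.
- Spin, take the liquid beneath the lipid layer, pool it and pass it through a low-binding 0.22 µm filter. Freeze single-dish aliquots at −80 °C.
- On the day, mix 1:1 with fresh medium and add fresh insulin.

Compare a thawed aliquot with your usual co-culture and with base medium alone, using two or three brains each. Score cell cycle length early and in the final two hours. If base medium holds up, you can drop fat body altogether. Include 2.5 to 5% fly extract too, since it needs no dissection.

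If only live fat body works, try three to five larvae's worth in a proportionally smaller drop under halocarbon oil on a gas-permeable dish. Whichever wins, reserve one serum lot, prepare for about sixty dishes, and image three or four brains per dish with multipoint acquisition. That could turn forty movies into a dozen or so sessions.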